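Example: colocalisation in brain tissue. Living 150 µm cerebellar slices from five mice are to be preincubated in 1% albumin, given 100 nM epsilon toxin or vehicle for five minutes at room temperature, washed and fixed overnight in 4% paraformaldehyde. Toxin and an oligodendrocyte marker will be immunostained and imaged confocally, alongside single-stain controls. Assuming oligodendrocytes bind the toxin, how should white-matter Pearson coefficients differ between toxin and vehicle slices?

The Pearson coefficient measures how closely the intensities of two channels vary together across pixels. If oligodendrocytes bind the toxin, marker-rich structures in white matter should also be bright for toxin. Vehicle slices have the same marker pattern, but their toxin channel contains only background. The single-stain controls reveal any correlation contributed by bleed-through.

Because epsilon toxin forms pores and the slices are alive, we might ask whether it removes its own targets before they can be seen. For that to change the result, oligodendrocytes would have to disintegrate or lose their marker during five minutes of exposure and the washes. Binding comes before injury, pore formation is slower at room temperature than at 37 °C, and fixation follows promptly. Even an injured cell would remain in the tissue over that interval, with its membranes and myelin still carrying toxin. Cell loss is therefore very unlikely to alter the comparison.

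The coefficient will fall short of 1, since membrane-bound toxin and the marker need not occupy exactly the same parts of a cell. Fields should be averaged within each mouse to give five paired comparisons. Toxin-treated white matter should show a clearly positive Pearson coefficient, consistently higher than the vehicle value, which should lie near zero or be only weakly positive.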